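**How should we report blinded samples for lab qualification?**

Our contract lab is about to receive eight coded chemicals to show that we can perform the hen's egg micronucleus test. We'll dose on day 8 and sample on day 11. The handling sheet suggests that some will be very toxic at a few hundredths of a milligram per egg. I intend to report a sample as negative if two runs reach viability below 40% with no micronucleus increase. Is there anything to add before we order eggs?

**Best answer**

That rule could have you report a true genotoxin as negative despite flawless bench work. If one vial holds benzo[a]pyrene, expect strong toxicity around 0.03 mg/egg and no increase. Potassium dichromate is hit-and-miss on day 8. Both show up with day-9 dosing, when eggs tolerate about ten times as much of the first and twice as much of the second. The higher dose is the favoured explanation, but older embryos or earlier sampling after treatment might be responsible.

Keep day 8 as your first pass, because it finds plenty of genotoxins. Then do the following.

1. Hold back every negative that is strongly toxic below about 1 mg/egg. Treat that number as a ballpark.
2. Range-find those samples again on day 9. Start at each day-8 limit and go up to the highest dose with at least 40% viability. Don't simply reuse the old top dose.
3. Apply a single dose on day 9 and collect blood on day 11. Dosing on all of days 8, 9 and 10 can get more in without helping you detect it.

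Rehearse this before opening the vials, as the track record is very short and limited to those two genotoxins in White Leghorns. Using one egg batch, give one group benzo[a]pyrene at its day-8 limit on day 8, another the same dose on day 9, and a third ten times as much on day 9. Read day-11 slides blind against solvent controls.

A positive in the third group alone tells you that the dose must rise too. Positives in both later groups, with the first negative, tell you that timing matters in itself. Nothing but deaths or background counts on day 9 means you need local calibration first.

Order enough eggs for both jobs, and submit the held-back codes only after their retests.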